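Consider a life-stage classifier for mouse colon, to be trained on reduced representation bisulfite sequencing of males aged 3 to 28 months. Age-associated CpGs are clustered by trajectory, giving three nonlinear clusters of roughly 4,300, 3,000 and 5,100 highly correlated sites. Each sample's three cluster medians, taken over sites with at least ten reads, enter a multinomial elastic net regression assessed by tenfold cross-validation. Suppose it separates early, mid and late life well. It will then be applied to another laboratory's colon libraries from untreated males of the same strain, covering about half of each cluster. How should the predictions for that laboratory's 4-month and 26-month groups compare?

Let's start with what the model sees, which is three medians per mouse. In training, each summarises thousands of sites, and in the new libraries it summarises about half of them. We are assuming that the missing half makes little difference, so we should check whether it really drops out.

We still have roughly 2,150, 1,500 and 2,550 sites. If methylation levels within a cluster have a spread of, say, 20 percentage points, a random half shifts the median by roughly half a point. To change a call, we would need a shift comparable to the distance to a class boundary, probably several points or more for ages near the extremes.

Of course, the half is not random, because size selection and depth favour certain fragments. Correlated sites can share a trajectory while having different baselines, so we could get an offset that does not cancel in a classifier using absolute levels. But both laboratories sample MspI fragments, and the retained sites still follow their cluster's age pattern. Coverage would have to select strongly for high or low methylation to turn a young profile into an old one. A modest offset that troubles mice near a boundary is much more plausible.

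What else differs? Strain, sex and tissue match, and the animals are untreated. Dissection and bisulfite conversion may differ a little, but nothing given suggests a change as large as most of a lifespan's ageing signal.

So we expect the 4-month group to be called predominantly early life and the 26-month group predominantly late life, with clearly separated probabilities, though perhaps less confidently than in cross-validation. We can check the coverage effect cheaply by recomputing our training medians on only the shared sites and confirming that the calls hold.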